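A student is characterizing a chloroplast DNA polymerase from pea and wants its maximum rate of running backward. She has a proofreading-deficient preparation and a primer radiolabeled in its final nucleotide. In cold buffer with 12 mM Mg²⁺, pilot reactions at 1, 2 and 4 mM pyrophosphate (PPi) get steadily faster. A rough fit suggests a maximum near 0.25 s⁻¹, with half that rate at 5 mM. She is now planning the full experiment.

Each rate comes from PPi attacking the primer end and releasing labeled dNTP, whose accumulation is fitted to an exponential.

**1. How can she reach 10 mM PPi, twice the apparent Kd, when Mg-PPi precipitates above about 5 mM?**

She can outrun precipitation, which needs around 30 seconds. After ruling out metal-free PPi binding, she combines PPi with enzyme–DNA and adds Mg²⁺ last, together with 20 µM of the matching unlabeled dNTP.

**2. Is her reaction fast enough?**

Probably. The predicted rate is kmax[PPi]/(Kd,app + [PPi]) = 0.25 × 10/15, or 0.17 s⁻¹. The half-life is about four seconds, so nearly five fit into 20 seconds. She should measure her own window by turbidity, because the delay is known from only one system. A reaction lasting minutes would fail.

**3. Should she adjust rates for the magnesium that PPi ties up?**

She should not apply a calculated occupancy factor. When a slower step such as nucleotide release sets the pace, moderately impaired chemistry hardly matters. If early rates sag below the hyperbola, she should test with additional Mg²⁺.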